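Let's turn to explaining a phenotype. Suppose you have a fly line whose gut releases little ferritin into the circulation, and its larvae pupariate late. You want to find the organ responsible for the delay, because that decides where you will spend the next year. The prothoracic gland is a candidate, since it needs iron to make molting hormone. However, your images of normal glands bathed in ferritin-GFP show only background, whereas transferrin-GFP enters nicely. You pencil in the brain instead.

One ferritin cage can hold 4,500 iron atoms while displaying just a few GFPs, whereas fly transferrin brings about one GFP with each atom. Take the ratio of tags to iron, and ferritin is roughly a thousandfold harder to see for the same cargo. Perhaps that explains your images, or perhaps GFP masks a binding surface. The question is open, and you may have crossed off the right organ.

Before moving on, give the gland a deficiency that ferritin could cure. Gland-specific AGBE RNAi produces iron starvation with trafficking intact. Culture those glands for 24 to 48 hours with hemolymph from iron-rich or iron-deprived larvae, and measure Alas expression and red heme-precursor fluorescence against plain medium. You are looking for both to decline with iron-rich hemolymph alone. That effect must survive removing transferrin-1 from the donors, and free iron must fail to copy it.

Now try hemolymph from your slow line, also reared on iron. If it rescues poorly, the gland belongs back on your shortlist. This is indirect evidence, mind you, and other organs could still contribute to the delay.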